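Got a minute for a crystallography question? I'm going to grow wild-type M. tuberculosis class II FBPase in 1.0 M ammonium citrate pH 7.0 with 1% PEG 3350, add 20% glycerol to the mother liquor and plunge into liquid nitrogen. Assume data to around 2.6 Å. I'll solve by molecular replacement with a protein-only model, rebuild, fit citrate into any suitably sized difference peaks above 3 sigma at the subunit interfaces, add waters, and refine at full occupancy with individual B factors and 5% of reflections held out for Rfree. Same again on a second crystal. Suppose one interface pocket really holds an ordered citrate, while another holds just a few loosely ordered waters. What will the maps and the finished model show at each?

Consider what a citrate in that pocket goes through. The crystal grows in 1 M citrate, mostly the trianion at pH 7, so even a weak site can stay filled. Adding glycerol to the mother liquor still leaves roughly 0.8 M. Washout would matter only if the dissociation constant were in the hundreds of millimolar, and even then that dilution would change occupancy little. Plunging then traps the molecule in place. The waters in the other pocket keep exchanging until cooling catches them in different positions in different unit cells, so their density averages to something weak.

Could you nevertheless build citrate there and have model bias sustain it? Isolated 3 sigma peaks do occur, and neighbouring waters can merge at 2.6 Å. However, your first difference maps come from a protein-only model, so they carry no memory of citrate. Noise or loose waters would have to produce connected, branched density large enough for thirteen non-hydrogen atoms, and then do so again in the second crystal. That is unlikely. A citrate forced in at full occupancy would generally develop B factors well above its neighbours, with poor coverage and often negative difference density. Those local signs are more useful than Rfree, which barely responds to one small ligand.

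At the real site, expect a strong, extended positive peak in both crystals before any ligand is added, probably with lobes for the carboxylates beside basic or hydrogen-bonding groups. It should refine to continuous 2Fo-Fc density with little residual and B factors near or somewhat above the surrounding protein, although the exact conformation may be ambiguous. At the other pocket, expect a few small peaks or nothing convincing. Your finished model should have citrate in the first pocket and a water or two, or nothing, in the second.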